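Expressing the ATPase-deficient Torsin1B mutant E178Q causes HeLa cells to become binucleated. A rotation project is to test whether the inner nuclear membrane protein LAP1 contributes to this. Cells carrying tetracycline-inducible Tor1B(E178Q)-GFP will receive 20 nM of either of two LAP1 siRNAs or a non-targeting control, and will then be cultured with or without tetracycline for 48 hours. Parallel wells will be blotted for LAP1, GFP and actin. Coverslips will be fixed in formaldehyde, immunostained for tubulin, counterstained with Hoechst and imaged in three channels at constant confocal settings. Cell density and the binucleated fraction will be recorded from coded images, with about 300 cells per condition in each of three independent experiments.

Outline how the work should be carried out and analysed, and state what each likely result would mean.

Your design has six conditions, with each of the three siRNA treatments tested with and without tetracycline. Use tetracycline-free serum, and transfect about 24 to 48 hours before induction so that LAP1 is already low when the mutant appears. Seed sparsely enough that cells remain subconfluent at fixation. Use tubulin to define cell boundaries, and score two nuclei in one cytoplasm as binucleated, excluding mitotic cells and pairs still joined by a midbody.

One concern is that knockdown could lower mutant expression and so mimic rescue. This would probably need a substantial drop with both siRNAs, and there is no strong reason to expect that from an inducible promoter. Your GFP blot and constant imaging settings would reveal it, and you can compare cells of similar GFP intensity if levels differ.

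Binucleation also requires passage through mitosis, so slower growth could resemble protection. Halving the phenotype this way would require roughly halving the number of divisions, which over 48 hours should be obvious in your density counts.

For each experiment, subtract the uninduced binucleated fraction from the induced fraction for each siRNA. Compare these increases with the non-targeting control, testing the interaction between siRNA and induction with experiment as a block.

The plan can answer your question as it stands. If both siRNAs reduce the induced increase while GFP and density remain comparable, LAP1 contributes to the phenotype. I think this is the likeliest result, because LAP1 binds both Torsins and chromatin. An unchanged increase despite good depletion means LAP1 is not limiting at that level, while a larger increase suggests it is protective. More binucleation without tetracycline indicates an effect of LAP1 loss itself. An effect from only one siRNA, despite equal depletion, suggests off-target activity and calls for rescue with siRNA-resistant LAP1. Reduced binucleation alongside much lower GFP or density would be inconclusive.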